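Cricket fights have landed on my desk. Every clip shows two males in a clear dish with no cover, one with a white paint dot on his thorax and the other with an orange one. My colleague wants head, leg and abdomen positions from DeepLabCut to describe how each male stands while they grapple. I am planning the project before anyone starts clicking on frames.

Grappling will make multi-animal mode drop points, and labeling more frames is unlikely to restore them. The paint lets me use single-animal mode instead, which always predicts every named point. I will set `multianimal=False`, list each landmark twice, as in `white_head` and `orange_head`, and label both males in plenty of grappling frames. Support for this comes mainly from mice, so I will compare the modes on held-out fights, dividing correct points by all hand-labeled points so that both gaps and bad guesses count as failures.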